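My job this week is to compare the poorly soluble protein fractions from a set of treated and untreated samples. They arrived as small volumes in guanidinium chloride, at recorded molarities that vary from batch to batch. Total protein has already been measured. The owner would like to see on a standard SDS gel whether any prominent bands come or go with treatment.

What will happen when these meet SDS? I should expect a precipitate, and an ordinary uninterrupted run would leave it sitting there with all that salt. Still, cloudy wells need not mean empty lanes. Enough protein probably moves in early for me to skip cleanup.

Neighboring lanes need equal salt, about 3 M. For volume V at molarity C, I add V(C/3 − 1) of water if it is above that, or V(3 − C)/5 of 8 M guanidinium if below. I correct the loads for dilution, add a quarter volume of 5× Laemmli buffer, boil, and load at once.

At 80 V, I wait for two signs: solid in the wells and dye within the stacking gel. Only with both do I turn off the supply, rinse out the wells, and change the gel compartment's buffer. Running and Coomassie staining then proceed normally.

Support for this is thin, so I want widely spaced control lanes of known proteins with and without the salt. Ethanol precipitation remains my fallback for persistently distorted lanes.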